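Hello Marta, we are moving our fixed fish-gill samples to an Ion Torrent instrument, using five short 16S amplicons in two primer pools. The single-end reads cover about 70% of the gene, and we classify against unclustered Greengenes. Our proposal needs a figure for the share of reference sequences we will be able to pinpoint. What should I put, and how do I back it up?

The natural first move is to quote something near your coverage, but expect under half. Any database neighbour differing only in unread bases prevents exact identification, whatever the instrument. Even six flawless amplicons spanning 80% pinpoint only about 40% of entries.

Your panel may differ, so count. Amplify the entire deduplicated database in silico with two mismatches allowed per primer, keep only the non-primer bases you read, and group entries matching across all five regions, failures included. Quote the fraction that amplify and stand alone, and promise group-level identification for the other amplified entries.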